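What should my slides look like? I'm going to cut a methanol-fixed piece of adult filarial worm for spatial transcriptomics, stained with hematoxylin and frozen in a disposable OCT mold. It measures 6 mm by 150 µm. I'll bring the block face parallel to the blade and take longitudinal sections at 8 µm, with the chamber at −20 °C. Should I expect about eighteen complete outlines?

Only if the worm shares the orientation of the face, which is the one thing you will have aligned. A plane passing through a thread at even a shallow angle enters on one side and soon leaves by the other.

The number of complete outlines is roughly (d − L tan θ)/t, for diameter d, length L, tilt θ and section thickness t. Your piece gives about eighteen when level, five at 1°, and none at 1.5°. I can't predict its angle. If it slopes, expect a short profile that creeps along the worm, and if it is bowed, separate islands. Those may give usable data, but you'll lose the continuous views.

To get nearer eighteen, transfer the piece to a bed of OCT that you have first sectioned flat on the chuck. Keep the head locked and the chuck's rotation marked. Clear away the old OCT while cold, and let any bow soften just enough to settle. Freeze the piece under a little chilled OCT, return the chuck to its mark and let it equilibrate. Both ends should then show within a few sections.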